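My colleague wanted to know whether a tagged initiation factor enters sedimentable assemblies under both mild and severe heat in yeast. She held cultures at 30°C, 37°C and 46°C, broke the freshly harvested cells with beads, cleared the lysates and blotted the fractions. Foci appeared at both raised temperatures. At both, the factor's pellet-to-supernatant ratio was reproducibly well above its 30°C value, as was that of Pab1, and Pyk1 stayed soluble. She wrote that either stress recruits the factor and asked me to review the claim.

Her conclusion holds, and the routine preparation was sufficient.

This kind of comparison goes wrong when a protein forms foci under mild stress but fails to appear in the corresponding native pellet. It may have been released during lysis, even with Pab1 still sedimenting, so that recruitment looks specific to severe heat. In that event I would request a parallel sample crosslinked before lysis, using 1% formaldehyde for an hour on ice and a 0.1 M glycine quench.

Here the factor itself is enriched in the native 37°C pellet. Its association survived extraction, and there is no missing signal to explain. The unstressed culture supplies the baseline, soluble Pyk1 argues against carryover of whole cells, and the images agree with the blots. Fixation is unnecessary for her claim.

She should go ahead and plot each replicate's ratio relative to 30°C beside the foci counts, and report a stable association at both temperatures. If she later wants to call the assemblies stress granules, she will need colocalization with a marker at each temperature.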